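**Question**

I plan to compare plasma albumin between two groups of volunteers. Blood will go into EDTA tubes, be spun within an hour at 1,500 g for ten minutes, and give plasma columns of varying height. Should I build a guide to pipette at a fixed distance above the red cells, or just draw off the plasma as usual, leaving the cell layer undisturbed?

**Best answer**

Clotting is an obvious concern, but the EDTA takes care of that.

Your sampling position will vary, and this creates false group differences wherever positions differ in content. Fly researchers meet something similar when slow-growing wing cells cover more tissue in females, so that a female-rich sample looks like a successful treatment. Plasma dried on glass-fiber separation strips has such unequal parts: the first 5 mm past the red cells can yield nearly twice the protein per area, which is why one discards it and takes 5 to 20 mm.

Your plasma, though, is liquid in a tube. Ten minutes at 1,500 g sediments cells, but is far too little to sediment albumin appreciably. Its concentration is effectively the same at every height, so sampling depth cannot bias the comparison. Skip the guide, draw off the plasma normally, and assay it.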